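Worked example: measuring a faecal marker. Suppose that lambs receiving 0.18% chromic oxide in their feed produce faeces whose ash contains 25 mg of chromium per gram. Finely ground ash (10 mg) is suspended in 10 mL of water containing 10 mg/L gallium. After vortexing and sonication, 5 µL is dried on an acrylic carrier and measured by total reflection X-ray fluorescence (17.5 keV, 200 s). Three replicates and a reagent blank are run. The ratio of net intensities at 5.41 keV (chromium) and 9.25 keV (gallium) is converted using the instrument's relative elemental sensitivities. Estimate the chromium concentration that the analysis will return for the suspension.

I'll start with the mass balance. Ten milligrams of ash at 25 mg/g contains 0.25 mg of chromium, giving 25 mg/L in 10 mL. The droplet therefore deposits 125 ng of chromium and 50 ng of gallium with 5 µg of ash.

My first concern is that the chromium sits largely in oxide grains while the gallium is added in solution, so absorption within grains could lower the ratio. Chromium's 5.41 keV line lies below its own absorption edge, however, and I estimate an attenuation length of roughly 25 µm in the oxide. The incoming beam penetrates further still. A 10% loss would need grains approaching 10 µm, whereas marker-grade oxide is usually a pigment powder of around a micrometre. The whole deposit, spread over several square millimetres, also averages less than a micrometre thick. I would expect losses of a few percent.

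Could the dense oxide settle before pipetting? A 1 µm grain falls at roughly 2 µm per second, and a 5 µm aggregate at roughly 60 µm per second. That matters if the tube stands for many minutes, but hardly at all when a sonicated suspension is sampled promptly.

Neither effect looks large enough to undermine the sensitivity-corrected chromium to gallium ratio of 2.5. I expect the analysis to return about 25 mg/L chromium, with a rough uncertainty of 10% and any small bias more likely to be low.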